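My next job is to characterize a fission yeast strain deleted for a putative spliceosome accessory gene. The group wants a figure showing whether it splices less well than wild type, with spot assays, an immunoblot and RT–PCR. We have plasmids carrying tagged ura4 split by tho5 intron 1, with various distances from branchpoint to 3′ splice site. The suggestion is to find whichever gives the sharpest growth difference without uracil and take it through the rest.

The plate winner could be a poor choice for the blot. A weak reporter can separate strains by growth while yielding little product even in wild type. I don't know whether this deletion will behave that way, so I'll put the whole spacing series into both strains and score growth and protein separately. For plates, I want a weak construct that only wild type grows well with. For protein, I'll try an intermediate one first, looking for a clear wild-type band and a weaker mutant band, even if both strains grow. RT–PCR will start there too.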